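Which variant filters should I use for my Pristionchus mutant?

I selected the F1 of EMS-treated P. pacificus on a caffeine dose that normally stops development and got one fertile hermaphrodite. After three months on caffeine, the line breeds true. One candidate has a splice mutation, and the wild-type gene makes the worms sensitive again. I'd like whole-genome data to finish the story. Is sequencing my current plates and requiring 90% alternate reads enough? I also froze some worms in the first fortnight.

Use the frozen worms, sequence the parent too, and drop that cutoff so that you keep heterozygous calls.

Your rescue suggests a recessive loss of function, yet your F1 presumably had just one mutant copy. A second heterozygous recessive mutation in the same pathway could have made up the difference. Three months is ample time for the splice allele to fix and become sufficient, and for a homozygous-lethal partner to disappear. You would still see true breeding and rescue.

Keep protein-altering and splice variants even at modest read fractions, including essential genes and anything your current plates have lost. Map them, then try knocking down each candidate in wild type on caffeine. RNAi is unreliable in Pristionchus, so you may need edited alleles instead.

Recreate the splice mutation and test both zygosities. If one copy gives the founder's resistance, you're finished, which is quite possible because partner loss is only thinly documented. Otherwise, test many double heterozygotes against both singles at your original dose, watching for puny survivors. Keep any lethal partner balanced or tracked by genotyping, and recheck after thawing.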